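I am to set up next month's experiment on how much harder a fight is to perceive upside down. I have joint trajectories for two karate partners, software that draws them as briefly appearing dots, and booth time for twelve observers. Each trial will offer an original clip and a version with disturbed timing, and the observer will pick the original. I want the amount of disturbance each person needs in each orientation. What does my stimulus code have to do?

Each dot briefly follows one recorded joint, and I make a scrambled clip by playing joint trajectories early or late without relocating them in space. The threshold is how widely those offsets must spread before someone can tell the clips apart. So I first have to decide which joints share an offset.

My instinct is to shift each arm or leg as a unit, because that seems the more configural change. But with two fighters in short-lived dots, it gives about equal thresholds upright and inverted, even in people who otherwise show a clear inversion cost. I could mistake that for an absence of biological motion processing. If I desynchronize the joints inside each limb, upright observers need only about half as much scrambling, and inversion takes that advantage away. That is the cost I am after.

Perhaps broken limbs leave only the original looking human, and inversion weakens that difference. My choice holds whether or not this explanation is right.

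I will drop the head and pick three limbs at random per fighter, each with three joints, leaving 18 joints across the pair. Then I will draw three random offsets and deal them to each limb's joints in random order. That is the line of code to inspect most closely: a shoulder, its elbow and its wrist must all get different values. The original gets no scrambling.

Both alternatives will last 1.5 seconds, with nine dots sampling the joints and each dot switching joints after 120 milliseconds. On inverted trials, I will flip both clips.

I will vary the spread of the offsets, estimate the 75 percent correct point separately for each orientation, and divide each observer's inverted threshold by their upright one. People will vary, but I expect a group average near two. I will write the joint-by-joint offset routine first.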